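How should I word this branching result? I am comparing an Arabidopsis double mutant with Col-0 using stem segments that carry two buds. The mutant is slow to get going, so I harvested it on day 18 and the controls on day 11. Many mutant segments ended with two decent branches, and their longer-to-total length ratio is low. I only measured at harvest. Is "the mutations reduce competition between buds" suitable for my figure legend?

That legend could report weak competition in a line where competition is strong. A leading branch sometimes stops elongating, after which the bud it suppressed catches up. Imagine lengths of 38 and 2 mm, giving 38/40 = 0.95. If the leader stalls and its partner reaches 32 mm, the same segment scores 0.54. Waiting until day 18 need not match the stages either, because onset and duration of growth can change independently.

Repeat the experiment, measuring both buds every day in both genotypes. For each segment, graph top length against bottom length and connect the days. Your legend is supported if mutant paths mostly run diagonally. Paths that hug an axis and then swing toward the diagonal mean the buds took turns. Count each kind, and check on length-versus-time curves whether the second bud waited until the first slowed.

If they took turns, show the ratio over time, where catch-up appears as a rise and fall. Until then, say only that the final lengths were more equal.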